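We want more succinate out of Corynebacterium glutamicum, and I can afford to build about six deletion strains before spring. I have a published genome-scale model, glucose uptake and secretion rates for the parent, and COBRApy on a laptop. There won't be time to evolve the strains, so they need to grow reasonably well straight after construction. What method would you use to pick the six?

I'd use MOMA to rank the designs. It predicts fluxes that stay close to the parent's, which suits unevolved strains, whereas OptKnock assumes optimal growth that may take evolution to reach.

Constrain the model with your measured rates and run parsimonious FBA for a reference. Then release the secretion constraints, keeping glucose uptake as a ceiling. Screen singles and doubles among 50 to 100 central metabolic genes with linear MOMA, passing that reference explicitly, and extend the best twenty by a deletion or two. Keep designs retaining at least half the parent's growth, and rank by growth times succinate yield. Recheck the finalists with quadratic MOMA and a few alternative references.

Both MOMA forms depend on how each reaction's coefficients happen to be scaled, which can reorder designs. Repeat the screen with a custom objective minimising total absolute change in metabolite turnover (each metabolite's total production), where scaling cancels. This is called MiMBl. Favour designs that still rank well.

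Compare the list with established routes. Aerobically, expect sdhCAB, followed by the acetate genes pqo, pta-ackA and cat. If you grow aerobically and then produce under oxygen deprivation, start with ldhA and the acetate genes, and keep sdhCAB, which then makes the succinate. Cells barely grow in that stage, so model it separately using FBA yields.

I'd build two nested series of three strains, so each intermediate is a candidate, and measure their byproducts before committing to the last deletions. If the rankings prove unstable, follow the established route.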